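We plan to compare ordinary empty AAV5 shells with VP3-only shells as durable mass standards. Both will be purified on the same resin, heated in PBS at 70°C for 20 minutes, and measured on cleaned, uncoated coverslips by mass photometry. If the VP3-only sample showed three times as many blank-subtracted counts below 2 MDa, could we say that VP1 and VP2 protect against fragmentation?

Removing those proteins may change how a shell adheres as well as how it holds together, and your detector depends on adhesion. Particles that repeatedly arrive and depart can be accompanied by signals at sizes that aren't present in solution. A difference in grip can then pass for a difference in strength.

In rAAV8, heated capsids containing VP1 and VP2 stay on glass, probably held by newly exposed, positively charged N-terminal regions. Their low-mass background falls. VP3-only capsids continue to detach and look more broken, despite melting at about the same temperature. AAV5 has a different surface and thermal stability, so this is only a suspicion for your shells, but it would produce the very result you describe and could make you discard a good standard.

You couldn't yet claim protection. Broad counts in that range need not be fragments, and your blank cannot correct something that only appears with shells present. Measure untreated and heated portions of both types, keeping the negative half of each histogram. From mirrored capsid windows, calculate the share of events that are unbinding. If counts from −2 to 0 and from 0 to 2 MDa both follow that share, an artifact is likely. Settle it by sedimentation velocity on the same material, including detection at 230 nm. Real extra fragmentation should give the VP3-only sample more material trailing behind the intact shells.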